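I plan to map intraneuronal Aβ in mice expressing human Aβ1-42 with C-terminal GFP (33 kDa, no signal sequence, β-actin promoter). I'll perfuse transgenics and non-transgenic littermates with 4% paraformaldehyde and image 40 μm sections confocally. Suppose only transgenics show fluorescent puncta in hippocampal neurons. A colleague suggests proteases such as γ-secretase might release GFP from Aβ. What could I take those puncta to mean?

If I imagine this map turning out wrong despite clean littermates, the failure would lie in equating GFP with Aβ. The littermates rule out ordinary autofluorescence and fixative background, but cannot tell me what the GFP is attached to.

Could γ-secretase have separated them? It cuts substrates within membranes, normally after their ectodomains have been shed. Without a signal sequence, this fusion should be made in the cytosol, and it lacks APP's complete transmembrane segment, so it is a poor candidate. Other proteases could trim it, but free GFP spreads through the cytoplasm and nucleus. To explain the puncta, cleavage would have to be extensive and the released GFP would then have to concentrate somewhere. Lysosomes are conceivable, especially as fixation removes the acidity that quenches GFP, but ordinary cytosolic GFP generally looks diffuse in fixed neurons. Clustering driven by the attached Aβ is the simpler explanation.

I also wonder whether fluorescence reports all of the fusion. Rapid Aβ aggregation can prevent an attached GFP from folding, while the bulky tag can restrict fibril growth. That could leave some material dark and makes aggregate structure impossible to infer from brightness, but it would not create false puncta.

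I would therefore take the puncta as most likely being intraneuronal accumulations of Aβ-GFP, with γ-secretase release an unlikely explanation. I would confirm this by staining with a human-specific N-terminal Aβ antibody such as 6E10, expecting overlap, and by blotting hippocampal lysate for GFP, expecting mainly the 33 kDa fusion rather than free GFP at about 27 kDa. The map would show where this cytosolically expressed fusion collects, without establishing that the puncta are fibrils or that Aβ generated from APP collects in the same places.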